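On a quick reading, I would have called the DNA element insensitive to methylation, since aiming a methylating enzyme at it in a leaf leaves its reporter unchanged. But a demethylating enzyme dims the reporter. The leaf probably methylates incoming DNA itself. When addition achieves little, subtraction may reveal an input that was there all along.

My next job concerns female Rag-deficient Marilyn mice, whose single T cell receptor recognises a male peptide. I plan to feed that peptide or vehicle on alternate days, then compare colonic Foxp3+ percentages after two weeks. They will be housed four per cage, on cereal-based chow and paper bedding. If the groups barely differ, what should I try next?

I too would be adding something to a place that may have its own version. My peptide matches the methylating enzyme, and the colon, full of food and microbial antigens, matches the leaf. If vehicle mice have already responded, I could wrongly decide that these cells resist conversion. I have no clean way to erase an unidentified antigen, though, so my subtraction will be incomplete.

Rag-deficient DO11.10 mice can exceed wild-type gut Treg frequencies without ovalbumin, despite lacking thymic Tregs and having few in spleen. That background is partly dietary and looks thymic by Helios, Neuropilin-1 and demethylation. Evidence across labs is mixed, and extending it to Marilyn is conjecture.

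Before raising the dose, I'll count Tregs in untreated colon, spleen and thymus beside wild type. If only the colon is high, I'll start litters on purified diet before weaning, remeasure their baseline and repeat peptide against vehicle on that diet.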